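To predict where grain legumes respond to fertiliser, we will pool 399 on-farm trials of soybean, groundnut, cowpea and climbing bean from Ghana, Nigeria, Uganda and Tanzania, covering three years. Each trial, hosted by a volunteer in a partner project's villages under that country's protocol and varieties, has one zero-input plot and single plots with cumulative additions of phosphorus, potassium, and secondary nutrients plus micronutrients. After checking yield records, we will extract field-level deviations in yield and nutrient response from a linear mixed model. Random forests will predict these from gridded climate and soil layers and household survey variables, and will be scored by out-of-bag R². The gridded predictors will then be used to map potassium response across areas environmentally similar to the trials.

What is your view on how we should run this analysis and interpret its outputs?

The number I would look at first is how many independent places your 399 trials represent. Volunteers cluster in project villages, where they share grid cells, weather, varieties and field staff. At roughly ten to twenty trials per cluster, you would have only twenty to forty environments, and a few climate and soil layers can identify each one.

Each tree trains on about 63% of the trials. If a held-out trial has even five close neighbours, the chance that all five are also absent is about 0.37 to the fifth power, or under 1%. Out-of-bag scoring therefore almost always tests a location the tree has already seen. The forest can earn its R² by recalling local averages, including protocol effects, whereas your map needs predictions for new places. Removing country effects in the mixed model would help, but would leave village and season effects.

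Compare that with the signal available. Potassium response is the difference between two single plots. If plot error is roughly 250 kg/ha, the difference carries about 350 kg/ha of noise, against a real variation between fields of perhaps 100 to 200 kg/ha. Only about a tenth to a quarter of the observed variance would then be predictable at all, and shared local effects could account for much of it. Mixed-model shrinkage cannot restore the missing information.

I expect out-of-bag R² to overstate mapping skill, which may be near zero in new districts. Hold out whole districts, and separately years and countries, refitting the mixed model within each fold. Compare against crop and country means and a coordinates-only forest, and validate the gridded-only model you will actually map, without household variables. Publish the map only if it beats those baselines, labelled as potassium response given phosphorus. Environmental similarity alone won't validate it, and variable importance shouldn't be read causally. Otherwise, report regional average responses with their uncertainty.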